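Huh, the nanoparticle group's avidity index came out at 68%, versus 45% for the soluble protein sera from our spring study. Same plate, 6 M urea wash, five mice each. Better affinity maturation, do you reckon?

Quite possibly, yes. A gap of 68% versus 45% on the same plate is a respectable one, and it fits what multivalent particles often do to germinal center responses. For now, though, I'd call it higher avidity, because urea resistance also depends on which epitopes the antibodies recognize and how well those survive the wash.

The first thing I'd check is whether the bleeds match. Avidity climbs for weeks after immunization and with boosting, so a later bleed, an extra dose or a different adjuvant could give you that difference alone. Proper frozen storage since spring is unlikely to matter much. Separate cohorts can also differ in antibody quality on an identical regimen, which sharing a plate won't correct, though how much that affects mouse avidity is uncertain.

Next comes antibody concentration. If you used one dilution and the nanoparticle sera have higher titers, wells near saturation can lose a lot of antibody without losing much signal, which inflates the index. Run each serum as a threefold dilution series with and without urea, keep the wash to a fixed time such as ten minutes, and take the ratio of the midpoint titers. Coat with the soluble antigen, ideally without any shared tag, so that scaffold antibodies don't contribute. It's also worth treating a few coated wells with urea before adding serum, to check that the antigen itself tolerates it.

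Then plot the individual mice. With five per group, little or no overlap is persuasive, whereas a mean pulled up by two animals isn't. A Mann-Whitney test on one value per mouse is fine.

If the gap survives and the schedules match, you can report higher avidity than in the spring cohort, consistent with improved affinity maturation. Slower dissociation of purified IgG, or better still Fab, by BLI or SPR would strengthen that without immunizing more animals. To credit the nanoparticle, you'd want both groups immunized side by side. To claim maturation outright, include early and late bleeds, and ideally somatic mutation and affinity data from antigen-specific B cells.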